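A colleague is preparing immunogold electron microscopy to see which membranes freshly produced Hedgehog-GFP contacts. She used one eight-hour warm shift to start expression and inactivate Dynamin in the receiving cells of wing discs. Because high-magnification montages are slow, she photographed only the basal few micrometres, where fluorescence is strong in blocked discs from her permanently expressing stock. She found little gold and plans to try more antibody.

Targeting the region that is brightest in an established stock is customary, but that stock contained Hedgehog before the block, and its basal buildup may reflect old protein or higher dose. Hedgehog induced as the block starts forms apically biased puncta without that buildup, so sparse basal gold is expected. Before changing antibody concentration, she should montage whole cells from lumen to base, concentrating on apical and subapical membranes. Because the bias rests on qualitative light microscopy, she should first confirm it in confocal XZ views of identically shifted siblings.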